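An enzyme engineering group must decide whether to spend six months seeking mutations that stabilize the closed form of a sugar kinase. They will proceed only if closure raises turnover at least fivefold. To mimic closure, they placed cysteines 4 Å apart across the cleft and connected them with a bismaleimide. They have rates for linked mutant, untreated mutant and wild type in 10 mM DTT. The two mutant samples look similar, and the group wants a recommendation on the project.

The decision depends on the true activation, A, which these rates may conceal. Cysteines so close can form their own disulfide and may keep it in 10 mM DTT, so expect locked molecules in the untreated sample.

Assign unlocked enzyme an activity of 1. If both locks work equally well and activities add, a control with locked fraction f has activity 1 − f + fA. Therefore

apparent activation = A / (1 − f + fA) ≤ 1/f.

Once f exceeds one fifth, even an enormous true effect fails the fivefold criterion.

To drive f down, incubate all three proteins with 0, 10, 25, 50, 100 and 150 mM fresh DTT, initially trying 30–60 minutes at pH 8 and room temperature. The bismaleimide stays intact, so selective loss from untreated mutant indicates unlocking. Take the lowest concentration at which untreated divided by linked activity reaches a low plateau, and keep it in both assays to prevent reoxidation. More than 50 mM may be necessary, although the evidence is indirect and comes from one helicase.

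Confirm reduction by acid quenching, denaturing alkylation and mass spectrometry. Only then apply the fivefold criterion.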